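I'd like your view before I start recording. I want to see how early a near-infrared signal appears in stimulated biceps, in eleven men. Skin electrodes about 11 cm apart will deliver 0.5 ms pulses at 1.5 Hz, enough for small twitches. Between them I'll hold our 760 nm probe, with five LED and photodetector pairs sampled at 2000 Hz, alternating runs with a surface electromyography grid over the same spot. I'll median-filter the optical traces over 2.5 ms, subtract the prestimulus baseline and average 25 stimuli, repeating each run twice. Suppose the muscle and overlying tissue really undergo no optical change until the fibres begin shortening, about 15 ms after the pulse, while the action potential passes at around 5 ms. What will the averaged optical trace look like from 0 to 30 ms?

My first thought is whether the stimulus could leak into the recording and give you an early peak. The probe sits between the electrodes, and any pickup would be locked to the pulse, so averaging would preserve it. How much could actually get through, though?

The probe measures light and does not use the skin as an electrical input, as the electromyography grid does. Pickup would have to come through stray coupling into the detectors or leads, and it would coincide with the pulse. At 2000 Hz, a 0.5 ms pulse covers one sample, or two at most. Your 2.5 ms median filter spans five samples, so it rejects an excursion that brief almost regardless of its height. To survive, the disturbance would have to last at least three samples, and to mimic a signal at 5 ms it would need to persist for roughly ten times the pulse duration. That would take something like amplifier saturation with slow recovery, and nothing you describe suggests it.

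The action potential itself produces only millivolts at the skin, which will be obvious in the grid runs but should not register on a photodetector. Movement will register, but on your assumption it starts with shortening. The previous twitch should not intrude either, since pulses are about 670 ms apart and a biceps twitch is over in roughly 200 ms. Averaging 25 sweeps will cut random noise about fivefold, and the median filter will not pull a smooth onset appreciably earlier.

So I expect a trace that stays at baseline, within noise, from 0 to about 15 ms, with no peak at the stimulus or at 5 ms. It will then begin a smooth deflection, whose sign and size may vary between detector pairs, and that will still be growing at 30 ms.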